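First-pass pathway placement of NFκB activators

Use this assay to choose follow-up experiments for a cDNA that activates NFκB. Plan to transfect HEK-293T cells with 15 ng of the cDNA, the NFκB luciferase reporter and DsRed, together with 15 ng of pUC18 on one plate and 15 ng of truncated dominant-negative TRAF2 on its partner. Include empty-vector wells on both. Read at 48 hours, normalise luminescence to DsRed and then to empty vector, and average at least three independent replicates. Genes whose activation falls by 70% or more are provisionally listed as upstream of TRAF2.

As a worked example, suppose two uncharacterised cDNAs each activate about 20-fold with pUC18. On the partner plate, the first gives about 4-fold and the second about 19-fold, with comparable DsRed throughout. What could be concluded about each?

I picture a cell taking up the plasmids together, then making the activator and truncated TRAF2 over the same hours. The inhibitor is present as signalling develops, so there is little opportunity for luciferase to build up beforehand.

Could the cell simply be sick, or dividing its expression capacity among more active plasmids than it does with pUC18? That would need to cost about fivefold. Comparable DsRed, normalisation to each plate's empty vector and the second cDNA's intact response make it unlikely.

The cell also experiences an excess of truncated adaptor, which could sequester partners shared with other TRAFs. That limits how precisely I can place a hit, but is acceptable for a provisional list.

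The first cDNA falls by 80%, so I would list it as provisionally upstream of TRAF2, or acting at the TRAF2 complex, and follow up with TRAF2 depletion. The second falls by only 5%, which is essentially unchanged. It probably acts downstream or through a parallel route, and this assay cannot distinguish those. I would test it next against dominant-negative IKKβ or an IκBα super-repressor.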